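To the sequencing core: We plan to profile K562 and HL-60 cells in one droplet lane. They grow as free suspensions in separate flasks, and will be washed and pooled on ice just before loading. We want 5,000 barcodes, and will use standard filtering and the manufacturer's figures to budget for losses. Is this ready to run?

Your budget treats the input as independent particles, so we considered whether any would arrive joined and be read as one. Gene delivery vectors do this in light scattering, where a cluster passes for one large particle. In digested epithelia, neighbors still held by junctions probably account for doublet estimates of up to roughly 30%, and mixed clusters need testing against a synthetic blend of their parents.

That excess depends on attachments carried over from the tissue. Your lines form no tight junctions and never grow beside each other, so there are none to carry over. Chance sharing of droplets remains, and the manufacturer's figure covers that. Please go ahead with your planned loading and filters.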